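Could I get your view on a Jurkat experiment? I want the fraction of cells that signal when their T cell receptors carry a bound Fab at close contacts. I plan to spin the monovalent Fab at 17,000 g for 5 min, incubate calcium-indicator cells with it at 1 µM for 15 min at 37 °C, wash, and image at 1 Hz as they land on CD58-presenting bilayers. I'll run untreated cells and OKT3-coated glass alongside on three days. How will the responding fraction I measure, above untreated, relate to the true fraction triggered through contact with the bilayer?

Let's start with what the dye reports, which is cytosolic calcium from any cause. If bound Fab did nothing at close contacts, we would expect treated cells to land and respond like untreated ones, with some spontaneous spikes and some responses to the CD58 contact itself. So we need to ask whether Fab could create or hide a difference by another route.

Could it activate cells directly? Monovalent binding in solution generally doesn't trigger the receptor. The spin removes large aggregates but leaves dimers and small oligomers, so some crosslinking is possible. However, that would begin during the 15 minutes at 37 °C, and we then wash away unbound material. Affected cells would tend to arrive with raised or oscillating calcium, or be partly desensitised. To mimic our result, many would have to stay quiet throughout incubation and then fire just after landing, which is unlikely with a good Fab preparation. At 1 Hz we can readily see that timing, and compare pre-landing baselines with untreated cells. Normal OKT3 responses in Fab-treated cells would also argue against desensitisation, provided the two don't compete for an epitope.

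Could we lose signal because Fab dissociates after washing? That matters if its bound lifetime is shorter than the delay to landing. A high-affinity Fab imaged promptly should retain useful occupancy, although a fast-dissociating one would need to remain in the imaging medium.

We should therefore expect the excess over untreated to be a fair estimate of the additional fraction triggered by Fab-bound receptors at bilayer contacts, erring slightly low rather than being substantially inflated. We should score rises that follow landing, over the same window for each cell. Subtraction also removes cells that would have responded anyway, so if 50% of treated and 10% of untreated cells respond, the excess is 40 points, or about 44% of otherwise silent cells.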